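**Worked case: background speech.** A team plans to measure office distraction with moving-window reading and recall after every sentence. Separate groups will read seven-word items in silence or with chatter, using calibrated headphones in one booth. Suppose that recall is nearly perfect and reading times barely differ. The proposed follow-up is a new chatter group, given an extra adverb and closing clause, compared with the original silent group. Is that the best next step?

Uncontrolled sound levels, the obvious worry, are dealt with by the booth and calibration. Less obvious is that the task grows while its reference measurement stays behind. People may repace a whole activity when there is visibly more of it, so even the retained parts can lose their baseline.

Only the new chatter group would have long sentences. Any speeding from length would offset slowing from distraction, and chatter might appear harmless or even stimulating.

Although one might predict more careful reading when recall gets harder, lengthened sentences can be read about 25% faster on the words left intact. Budgeting time from the visible mask is one untested explanation.

The team should therefore recruit a fresh silent group as well, randomise people between silence and chatter, and give everyone the extended items. Trial numbers and recall probes should match, and distraction should be estimated from these two new groups alone.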